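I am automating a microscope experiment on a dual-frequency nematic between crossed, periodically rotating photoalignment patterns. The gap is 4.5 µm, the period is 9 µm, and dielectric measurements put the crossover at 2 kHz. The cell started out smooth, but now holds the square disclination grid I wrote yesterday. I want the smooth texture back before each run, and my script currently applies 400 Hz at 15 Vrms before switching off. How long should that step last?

Your grid has survived overnight without a field, which points to an energy barrier between it and the smooth texture. Driving at 400 Hz stands the bulk upright, but parts of the grid can reappear afterward, and extra voltage is no dependable remedy. Add a stage that breaks the lines first.

1. Confirm the crossover at your stage temperature.
2. Start at about 8 Vrms and sweep from 6 kHz to 1 kHz at constant amplitude. Near crossover, strong director fluctuations disrupt the network. The wide range allows for the crossover rising as the cell warms.
3. Allow tens of seconds initially. If lines survive, sweep more slowly or raise the voltage slightly.
4. Hold at 400 Hz until the cell is mostly upright and line-free, then switch off.

Inspect after relaxation, with and without polarizers. A few domain boundaries are acceptable, but periodic patches mean failure. The supporting evidence is qualitative and the best sweep speed is unknown, so check repeated write and erase cycles before leaving the script unattended.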